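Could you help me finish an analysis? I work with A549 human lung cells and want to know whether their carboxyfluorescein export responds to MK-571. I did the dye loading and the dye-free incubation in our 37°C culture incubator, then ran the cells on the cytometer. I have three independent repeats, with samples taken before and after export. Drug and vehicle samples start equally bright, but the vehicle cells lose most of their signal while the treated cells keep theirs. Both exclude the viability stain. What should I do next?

You can analyse the files you have. Borrowing the culture temperature for an efflux assay becomes risky with cells grown cool, such as T. cruzi epimastigotes at 27°C, whose control and inhibited populations may hardly separate until they are warmed to 37°C. Your human cells were assayed at 37°C and the controls clear their dye well, so there is no reason to add another temperature.

1. Select live, single cells in the same way for all samples, and record their median fluorescence.
2. Divide the median after loading by the median after export. This efflux index should be higher for vehicle than for MK-571.
3. Divide the final treated median by the final vehicle median to obtain the inhibition index. A value above one indicates extra retention.
4. Calculate both indices within each repeat, then show the three values and their spread.

Because the cells loaded equally and stayed alive, you can describe the export as MK-571-sensitive. That supports ABCC-like activity, although it does not tell you which transporter is responsible.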